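Bright spots of 53BP1 and γH2AX mark broken DNA in stained nuclei. In some repair mutants both fade although the breaks remain, possibly because signalling falters. The markers belong to one pathway, so it takes a physical assay of breaks to expose the error. Two readouts that depend on one process can be wrong together.

**Exercise**

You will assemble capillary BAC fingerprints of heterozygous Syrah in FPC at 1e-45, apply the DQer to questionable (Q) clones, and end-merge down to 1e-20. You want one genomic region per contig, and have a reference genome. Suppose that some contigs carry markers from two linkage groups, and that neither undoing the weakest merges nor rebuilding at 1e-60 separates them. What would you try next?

**Solution**

Each attempt consults the same measurement, and a sufficiently misleading measurement passes at any threshold tried. Like the two stains, the DQer and the rebuild have a common source, here shared bands. False joins with strong sharing, possibly from repeats, can form before any end-merging and withstand both. Blaming the markers on that basis could leave chimeras in the map.

Unlike the faded spots, these joins may leave a trace, because the DQer doesn't eliminate Q-rich contigs. Rank all contigs by Q clones divided by total clones. Begin above about 20%, putting those with marker conflicts first. For your physical assay, align repeat-masked BAC end sequences to the reference. If at least two clones anchor to one chromosome and two to another, split manually. If just one disagrees, remove it and keep the contig. Experience with this ranking varies between laboratories, so test a random low-Q sample too, and widen the search if it yields chimeras as often.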